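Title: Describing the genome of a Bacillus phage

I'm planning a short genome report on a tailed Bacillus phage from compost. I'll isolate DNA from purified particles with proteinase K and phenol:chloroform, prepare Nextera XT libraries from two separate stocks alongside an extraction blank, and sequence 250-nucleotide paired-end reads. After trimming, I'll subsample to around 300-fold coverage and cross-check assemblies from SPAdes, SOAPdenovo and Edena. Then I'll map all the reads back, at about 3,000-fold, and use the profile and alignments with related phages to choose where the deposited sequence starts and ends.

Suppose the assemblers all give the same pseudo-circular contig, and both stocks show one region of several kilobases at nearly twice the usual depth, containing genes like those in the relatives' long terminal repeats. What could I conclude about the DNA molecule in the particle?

Tailed phages package linear DNA, and assemblers collapse identical ends into one copy, producing an apparent circle. A sequence carried at both ends then collects about twice the reads. Amplification bias is unlikely to double depth across several kilobases precisely where the relatives' terminal repeat genes lie. Nextera tagmentation undersamples the very tips of a molecule, so the exact terminal bases would need run-off Sanger sequencing, but that does not obscure a repeat this long.

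You can conclude that the particle most likely contains linear double-stranded DNA with long direct terminal repeats, each corresponding approximately to the high-coverage region. The molecule is one repeat longer than the unique circular sequence.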